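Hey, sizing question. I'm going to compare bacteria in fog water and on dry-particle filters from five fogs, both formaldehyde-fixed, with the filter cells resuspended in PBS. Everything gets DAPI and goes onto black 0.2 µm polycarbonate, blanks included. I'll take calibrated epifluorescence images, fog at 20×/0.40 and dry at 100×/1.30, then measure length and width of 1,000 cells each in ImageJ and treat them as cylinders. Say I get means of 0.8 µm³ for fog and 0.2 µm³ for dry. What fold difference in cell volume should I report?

Let's start with what we actually measure, which is each cell's fluorescence blurred by the objective. For DAPI emission near 460 nm, the resolution is roughly 0.7 µm at NA 0.40 and 0.2 µm at NA 1.30. Calibration gives us the correct micrometres per pixel, but it doesn't remove that blur, and all our fog cells get the blurrier lens.

Could that produce a fourfold difference? Let's draw a dry cell 0.5 µm wide and 1.0 µm long, giving a cylinder of about 0.2 µm³. If the 20× objective adds just 0.35 µm to each dimension, we measure 0.85 by 1.35 µm, or about 0.77 µm³. That is nearly the whole effect from an identical cell. The exact inflation depends on thresholding, but this rough figure is quite plausible when the cell is narrower than the resolution limit. Coarser pixels add uncertainty, and we may also miss small, dim cells or merge neighbours at 20×, pushing the fog mean higher still. Our blanks can't reveal any of this, and measuring 1,000 cells won't average it away.

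We might also worry that DAPI outlines DNA rather than the cell boundary, or that fixation shrinks cells. Both affect absolute volumes, but the populations share those treatments, so we expect much less effect on the ratio than from changing objectives.

So we shouldn't report a biological fold difference from these numbers. The arithmetic gives fourfold, but the optics could explain most or all of it, and we can't recover the true ratio from the two means. Let's reimage both sets at 100×/1.30 with the same acquisition settings and edge rule, then report the ratio across the five fogs. Imaging the same cells through both objectives will show us how much the 20× measurement was inflated.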